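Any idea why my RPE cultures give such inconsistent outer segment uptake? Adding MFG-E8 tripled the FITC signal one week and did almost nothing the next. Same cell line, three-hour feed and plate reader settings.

My best bet is that your baseline varies, because serum and the cells' own MFG-E8 can leave little room for stimulation. Compare the raw values from both weeks.

- If untreated uptake rose, rinse well and feed serum-free.
- If both signals were low, suspect culture maturity, which affects αvβ5 integrin, or degraded MFG-E8. Standardise passage and time after confluence, and use single-use aliquots.
- If the change followed a new outer segment prep, stick to one batch at about ten per cell.

Next time, test old and fresh MFG-E8 at 0, 0.5 and 2 µg/mL on one plate, with and without trypan blue quenching. MFG-E8 mainly promotes binding, so inconsistent washing or quenching can change its apparent effect. If binding rises without internalisation, add Protein S or Gas6.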